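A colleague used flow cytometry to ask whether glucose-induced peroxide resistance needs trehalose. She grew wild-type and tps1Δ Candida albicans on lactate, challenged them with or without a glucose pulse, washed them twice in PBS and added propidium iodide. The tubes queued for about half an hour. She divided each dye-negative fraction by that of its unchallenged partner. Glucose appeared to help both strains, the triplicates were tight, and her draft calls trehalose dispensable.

That claim should wait, because the washes and queue may kill the mutant. PBS can cost tps1Δ cells their viability within 20 minutes, apparently through hypoosmotic shock. Her ratio equals true survival multiplied by handling survival in challenged cells, divided by handling survival in unchallenged cells. Glucose or peroxide could shift that multiplier equally in every replicate.

She should split samples of each strain and treatment among PBS, growth medium and 1 M sorbitol, reproduce the washes and longest wait, and divide live cells per ml by the value in medium. The evidence for PBS sensitivity is limited and rests on colony counts, so she should also plate aliquots.

If sorbitol preserves recovery, she should wash, stain and hold both strains in it. The repeat needs marker-matched prototrophs and a lower peroxide dose for the mutant, kept identical with and without glucose. Under such conditions, apparent protection can vanish or reverse, although the diluent may not be the only reason. Trehalose measurements before and after peroxide would provide an independent check.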